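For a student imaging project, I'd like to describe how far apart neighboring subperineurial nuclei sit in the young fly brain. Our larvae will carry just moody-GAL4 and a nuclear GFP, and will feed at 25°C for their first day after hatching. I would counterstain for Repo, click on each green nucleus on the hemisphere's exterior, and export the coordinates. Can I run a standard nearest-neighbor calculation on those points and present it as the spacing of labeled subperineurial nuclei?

The deciding detail is that your points all come from the exterior of a brain in which GAL4 drives nothing but a neutral tag. That makes the standard calculation appropriate.

You will see green nuclei farther in, because at this age moody-GAL4 marks close to half of the neuropil glia along with the majority of subperineurial glia. They complicate knockdown or rescue experiments, where the construct is likely to reach both populations and either might account for the outcome. Your design perturbs neither population, and the inner nuclei supply no coordinates. No other glial class is marked under these conditions, so there is no need for an extra driver or a subtype survey.

Start by imaging whole hemispheres, supported under the coverslip so that they keep their shape. Check that the file records the correct pixel size and section interval, since an error in either will distort the distances.

Next, mark the center of every exterior nucleus that is positive for GFP and Repo. Use side views to avoid clicking the same nucleus in successive sections. Export the positions in micrometers, keeping each hemisphere in its own table.

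For every pair of points in a hemisphere, compute d = √(Δx² + Δy² + Δz²). Keep the smallest distance from each nucleus to any other. This is a straight-line distance, somewhat shorter than the route along the curved surface, so say that in your legend. If a nucleus is closer to a cut edge of the image than to its nearest visible neighbor, omit its value, because its true neighbor could be out of view.

Finally, take the median for each hemisphere, average the two if they come from one animal, and plot one value per larva. Present that plot as the spacing of labeled subperineurial nuclei, just as you proposed.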